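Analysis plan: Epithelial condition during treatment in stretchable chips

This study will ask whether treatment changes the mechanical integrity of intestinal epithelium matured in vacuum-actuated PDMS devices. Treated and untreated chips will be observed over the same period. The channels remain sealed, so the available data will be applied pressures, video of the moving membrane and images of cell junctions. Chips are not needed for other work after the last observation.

The primary outcome will be the retardation time τ_c after pressure release, minus the same chip's cell-free value. Static strain is unsuitable because PDMS supplies nearly all the stiffness. Tissue may still add considerable damping, making recovery up to roughly half again as long.

After verifying that steady strain is linear in pressure, we will hold approximately 10% stretch until steady and vent abruptly. Repeated releases will be recorded at each time point, for at least five seconds at ten or more frames per second. Strain following any instantaneous jump will be fitted to ε(t) = ε_rest + A·exp(−t/τ_c), and residuals will be examined.

Baselines will follow about an hour of trypsinization, with cell removal confirmed and pneumatics unchanged. A decline toward baseline will indicate damage if it exceeds variation between releases and chips while untreated tissue remains stable. No Young's modulus will be derived, since τ_c describes the whole assembly.

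Because evidence across laboratories is inconsistent, we will validate the outcome against junction images. If seeded and stripped values coincide, we will investigate tissue maturity and venting speed before interpreting treatment effects.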